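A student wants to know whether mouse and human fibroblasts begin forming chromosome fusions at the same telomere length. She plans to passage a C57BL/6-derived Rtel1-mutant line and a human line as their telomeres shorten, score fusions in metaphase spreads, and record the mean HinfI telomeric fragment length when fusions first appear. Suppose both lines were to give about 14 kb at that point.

**1. Would this demonstrate a shared threshold?**

It would not. Gel means in such mouse cells exceed sequenced median repeat lengths by about 10 kb, which is most of her reading. The human excess can be roughly half as big, so the mouse cells could be fusing with much shorter repeats.

**2. Could she subtract those amounts and compare the remainders?**

That would be unreliable. The human value, like the misleading match itself, comes from a lone pair of lines whose human member was engineered to express telomerase. Subtracting an offset also lacks validation and can overcorrect short telomeres. Nor would it recover the very short ends that pulsed-field gels miss, which matter especially for fusion.

**3. What should she measure?**

She should collect 10–20 µg of high-molecular-weight DNA from each line before and at fusion onset for NanoTelSeq long-read sequencing. After ordering reads longest to shortest, she should keep those exceeding the running median telomere length plus 100 nucleotides to lessen truncation bias. She should then compare thresholds using the sequenced medians and the shortest tracts.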